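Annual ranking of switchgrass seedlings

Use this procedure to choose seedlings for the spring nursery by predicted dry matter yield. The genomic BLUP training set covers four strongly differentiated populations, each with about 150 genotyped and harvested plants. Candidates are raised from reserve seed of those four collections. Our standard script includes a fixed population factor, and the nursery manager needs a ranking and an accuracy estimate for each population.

1. Match the candidates to the training list. Fixed structure terms can spoil rankings in a strongly differentiated switchgrass population missing from training. Labs differ on that result, so such a job calls for a local comparison with entire populations withheld. Here all four sources are represented, and the standard procedure applies.

2. Adjust yields for the field design, so that a favourable block is not mistaken for genetic merit.

3. Calculate genomic relationships for harvested plants and seedlings together, because these connections carry yield information to the candidates.

4. Run the script with its population factor. Models with and without it perform almost equally when the candidates' populations are in training.

5. Estimate accuracy by random cross-validation. Each withheld plant leaves members of its own population in training, which matches the position of the seedlings.

6. Correlate predictions with adjusted yields separately for each population, because a pooled figure would also reward differences between population averages.

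7. Refit using all harvested plants, and send the best seedlings from each population to the nursery.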